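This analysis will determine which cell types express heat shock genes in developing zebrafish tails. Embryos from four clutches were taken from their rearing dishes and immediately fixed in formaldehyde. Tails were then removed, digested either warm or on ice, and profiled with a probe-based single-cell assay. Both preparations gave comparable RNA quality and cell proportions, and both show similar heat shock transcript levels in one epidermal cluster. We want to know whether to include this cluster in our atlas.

Agreement between warm and cold digests can mislead when cells are alive, since they can transcribe stress genes even on ice. These embryos were fixed before any cutting or digestion, so their cells could not respond to either procedure. Labeling new RNA during dissociation would therefore add nothing.

We will apply standard quality filters, cluster both preparations together, and test marker expression with clutch as the unit of replication. If the epidermal cluster recurs across clutches, we will include it and report its transcripts as present at fixation.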